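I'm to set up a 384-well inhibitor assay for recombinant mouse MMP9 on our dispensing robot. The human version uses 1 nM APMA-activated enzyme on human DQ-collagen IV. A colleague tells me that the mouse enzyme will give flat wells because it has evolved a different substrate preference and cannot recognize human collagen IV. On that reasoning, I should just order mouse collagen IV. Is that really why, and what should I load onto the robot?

My colleague's explanation is only a possibility. I should indeed expect flat wells from 1 nM mouse MMP9 on human DQ-collagen IV, where human MMP9 works, but the cause is unknown. It might be a species difference, or it might be a weaker mouse preparation that shows up only on easier substrates. I therefore have no grounds to count on mouse collagen IV as the cure.

What does work is gelatin or peptide. I'll activate the full-length enzyme with APMA overnight at 37°C, in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. The robot can then dispense 1 nM mouse MMP9 with 25 µg/ml DQ-gelatin, for a 30-minute reading at 485/520 nm. For kinetic readings, I'd use 0.15 nM enzyme with 20 µM QXL 520/5-FAM peptide and take the linear slope at 37°C and 494/521 nm.

If the project has to have collagen IV, I'll spend one pilot plate on it:

1. I'll put both enzymes at 1 nM on both DQ substrates at 25 µg/ml, with no-enzyme blanks.
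2. I'll add a mouse dose whose initial gelatin rate equals or beats the human one, so that the mouse enzyme gets a fair test.
3. I'll read the collagen wells at 495/515 nm after 3 hours at 37°C.
4. If human MMP9 digests only gelatin, I'll troubleshoot the collagen and reader first.
5. If mouse MMP9 digests collagen, I'll program that dose. If it digests only gelatin, I'll keep the stock and use gelatin or peptide. If it digests neither, I'll reactivate or replace it.

Each screening plate will carry uninhibited and blank wells. With those clearly separated, I'll score compounds as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Unless a pilot gives me a working collagen dose, I'll load DQ-gelatin.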